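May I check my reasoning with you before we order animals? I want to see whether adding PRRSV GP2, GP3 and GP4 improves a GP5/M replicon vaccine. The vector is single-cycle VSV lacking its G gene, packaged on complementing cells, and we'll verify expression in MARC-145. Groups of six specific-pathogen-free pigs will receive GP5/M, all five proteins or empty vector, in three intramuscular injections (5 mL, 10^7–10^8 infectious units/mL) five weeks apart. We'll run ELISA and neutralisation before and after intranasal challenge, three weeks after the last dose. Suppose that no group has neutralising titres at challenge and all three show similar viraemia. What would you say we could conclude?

A G-deleted VSV particle packaged on complementing cells enters a cell once, amplifies its RNA and makes plenty of antigen without spreading. Could that single round simply be too little to raise antibodies in pigs? I doubt it. Antibody induction doesn't require spread, pigs are natural hosts for VSV, and you're giving roughly 5 × 10⁷ to 5 × 10⁸ units three times, with expression verified. Both vaccine groups also share the same delivery. Poor neutralisation is much more readily explained by the antigens, since PRRSV glycoproteins are shielded by glycans and elicit neutralising antibodies slowly even during infection.

So I'd conclude that, in this vector and schedule, neither vaccine induced detectable neutralising antibodies or measurably reduced viraemia, and that adding GP2, GP3 and GP4 gave no detectable improvement. Six pigs per group could miss a modest benefit, and the result wouldn't rule these proteins out in other formats. Your post-challenge sera will show whether there was priming, seen as earlier or higher antibody responses than in the empty-vector pigs.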